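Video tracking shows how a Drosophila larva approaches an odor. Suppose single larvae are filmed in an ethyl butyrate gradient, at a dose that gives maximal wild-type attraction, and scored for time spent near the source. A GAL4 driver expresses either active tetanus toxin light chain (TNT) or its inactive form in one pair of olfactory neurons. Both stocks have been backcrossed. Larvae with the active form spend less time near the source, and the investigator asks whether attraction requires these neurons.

This comparison changes both synaptic release and the UAS stock. The active stock can apparently weaken attraction without any driver, even after backcrossing and at a saturating dose. Inactive TNT cannot mimic leakage of active protein, and backcrossing retains the insertion. Neither cause is proven, and the evidence covers one odorant and assay, so measure the effect on your tracker.

Cross each TNT line to the background strain. Track these two controls and the driver with inactive TNT at several doses. Before filming more silenced larvae, fix the lowest dose at which all three are strongly and similarly attracted.

Then film all four genotypes together, and fit a two-way ANOVA with driver presence and TNT form as factors. In post-hoc tests, silenced larvae must score below both the driver with inactive TNT and active TNT alone. Report the specific effect with a confidence interval:

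(driver with active − driver with inactive) − (active alone − inactive alone).

If active TNT alone produces the whole deficit, no role for the neurons has been shown. Any conclusion holds only for the dose tested.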